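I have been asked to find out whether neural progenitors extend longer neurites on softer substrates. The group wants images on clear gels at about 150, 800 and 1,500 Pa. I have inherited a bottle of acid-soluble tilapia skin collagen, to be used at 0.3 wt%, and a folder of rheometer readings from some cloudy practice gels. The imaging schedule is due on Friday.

The neurite comparison depends on having three distinct, stable substrates, so I need to settle those first. Neutralizing this collagen promotes cloudy fibrils. I will leave it in HCl at pH 3 and gel it directly with EDC and NHS.

My habit would be an NHS:EDC molar ratio of 0.5, but stiffness follows the dose less regularly there. I will fix the ratio at 0.1. Final EDC/NHS concentrations of 22/2.2, 50/5 and 100/10 mM should land near my targets. There is no point adding 10 mM EDC, which will not give a stable gel, or going far above 100 mM, where stiffness levels off.

I will dissolve the crosslinkers in water with NaCl, keeping salt equal across gels, mix with collagen on ice, spin briefly and pour 2 mL per 35 mm dish. After a night at 25 °C come six 40-minute PBS washes and a vitronectin coat.

These doses rest on one laboratory's collagen, so I will check the storage modulus at 37 °C after 24 hours before booking the microscope.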